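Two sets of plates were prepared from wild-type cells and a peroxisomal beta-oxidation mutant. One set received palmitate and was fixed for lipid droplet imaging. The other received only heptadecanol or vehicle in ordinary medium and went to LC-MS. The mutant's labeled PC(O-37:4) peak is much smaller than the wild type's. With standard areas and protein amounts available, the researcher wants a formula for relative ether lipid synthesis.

Rejecting this PC result would waste a valid measurement. Ether PC misleads when labeled cells receive palmitate, which lowers wild-type PC labeling and rescues only ether PE in such mutants. Here palmitate went solely to the imaging plates, so the ordinary derivation holds.

Peak area depends on recovery and sample size, so define N = (marker area / PC standard area) × standard amount / mg protein. Labeled cells contain background plus new product, so incorporation is I = N(heptadecanol) − N(vehicle). The marker's response factor cancels in I(mutant)/I(wild type), which gives relative net synthesis.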